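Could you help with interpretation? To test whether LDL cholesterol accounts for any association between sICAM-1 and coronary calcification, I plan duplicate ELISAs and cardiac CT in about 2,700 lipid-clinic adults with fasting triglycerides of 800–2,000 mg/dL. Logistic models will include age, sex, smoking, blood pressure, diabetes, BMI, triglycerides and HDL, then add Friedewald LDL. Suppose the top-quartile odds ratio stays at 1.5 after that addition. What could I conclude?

Your inference depends on whether the variable you add really represents LDL cholesterol. Friedewald calculates it as total cholesterol minus HDL minus triglycerides/5, and is considered unreliable above 400 mg/dL of triglycerides. Every participant is at two to five times that limit. At these levels, chylomicrons, large VLDL and remnants occur in variable proportions and carry very different amounts of cholesterol per unit of triglyceride.

You would be subtracting 160 to 400 mg/dL from people whose true LDL is often low. Errors of many tens of mg/dL, sometimes over 100, are plausible, and some estimates will be negative. A constant bias would be harmless in regression, but this error varies between people and could match or exceed the real spread in LDL. Adjusting for such a noisy measure removes only part of any confounding, so the odds ratio could stay put even if LDL mattered considerably.

Having triglycerides and HDL in the model does not repair this. If they enter as linear terms, adding Friedewald LDL is algebraically identical to adding total cholesterol. The new information is therefore non-HDL cholesterol at a given triglyceride level, much of which in these patients lies outside LDL. Duplicate ELISAs and 2,700 participants improve precision without separating those fractions.

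You could conclude that the association persists after adjustment for the listed covariates and, effectively, total or non-HDL cholesterol. You could not conclude that it is independent of LDL cholesterol. LDL may indeed explain little of it, but an unchanged 1.5 is likely under either explanation. To test that, measure LDL by beta-quantification, with ultracentrifugation to remove the triglyceride-rich particles, in everyone or in a substantial random subset for calibration. The Sampson equation is validated only to about 800 mg/dL, and homogeneous direct assays can also fail in such lipaemic samples. ApoB would be a useful addition, although it addresses particle number rather than LDL cholesterol.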